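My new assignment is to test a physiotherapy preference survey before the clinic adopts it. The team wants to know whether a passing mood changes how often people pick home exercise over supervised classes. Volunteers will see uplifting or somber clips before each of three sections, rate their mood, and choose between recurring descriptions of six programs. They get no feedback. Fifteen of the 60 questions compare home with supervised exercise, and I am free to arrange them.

With five key questions in each section, I could wrongly declare the survey insensitive to mood. Repeated clips can keep changing how people say they feel while losing their hold on decisions, so pooling might hide a third to a half of the initial shift. All fifteen belong in section one, and I will preregister that comparison. Secondary questions can follow. Support for this pattern is still limited, especially for surveys, so I will pilot a version with key questions throughout and plot the gap between the groups' answers by section.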